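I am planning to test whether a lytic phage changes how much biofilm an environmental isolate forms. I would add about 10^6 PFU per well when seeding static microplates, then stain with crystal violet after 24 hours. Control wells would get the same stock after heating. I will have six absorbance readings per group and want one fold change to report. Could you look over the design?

Add wells that receive an equal volume of plain medium, and make them your baseline. Heated phage stock may itself increase biofilm, as it appears to with phage Thanatos on Shewanella oneidensis. Dividing by a raised control would hide stimulation and exaggerate any reduction. Results differ between labs, so let the experiment check your own stock.

Put three groups on each plate: live stock (P), identically diluted heated stock (H) and plain medium (U). Confirm that the heated stock forms no plaques, dose all groups together, and include cell-free blanks. Run three independent experiments, since your six wells only describe variation within one.

For each experiment, subtract the blank, average each group, and calculate P/U and H/U. The first is your fold change. It describes the whole preparation, so you would need phage-free lysate or purified phage to attribute it to infection. The second is the factor by which your original control would have divided that answer.

Report both ratios. If H/U stays close to one, either baseline will do. Otherwise, lead with P/U and give P/H alongside it.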